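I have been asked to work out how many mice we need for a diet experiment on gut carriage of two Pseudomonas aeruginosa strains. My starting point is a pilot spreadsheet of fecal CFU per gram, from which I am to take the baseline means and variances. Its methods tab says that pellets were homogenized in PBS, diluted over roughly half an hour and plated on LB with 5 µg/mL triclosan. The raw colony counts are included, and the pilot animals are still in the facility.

My sample size will only be as good as those counts, and I doubt them. That long in PBS can stop living P. aeruginosa from forming colonies on LB-triclosan. In feces, one strain might read tenfold low or worse while another reads correctly. The loss also appears to depend on plating density, so both means and variances could be wrong, and I cannot rescale them.

I will look for dilution series that collapse instead of falling tenfold, although tidy series would not prove full recovery. The real remedy is fresh pellets plated on Vogel–Bonner minimal agar without triclosan. I will homogenize each weighed pellet in 1 mL PBS, plate several tenfold dilutions, and compute CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × grams).

Because the fecal evidence is thin, I will also hold three independent cultures per strain in PBS and in LB under our usual conditions, then compare both selective agars with plain LB. I want ratios near one, and suppressed background from uninoculated feces. Then I can base the power calculation on the new log counts.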